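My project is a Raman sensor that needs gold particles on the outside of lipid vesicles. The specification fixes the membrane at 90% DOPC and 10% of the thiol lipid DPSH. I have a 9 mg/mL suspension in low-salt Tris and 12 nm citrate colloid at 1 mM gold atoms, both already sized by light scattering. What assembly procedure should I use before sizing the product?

Temporarily turn the vesicles positive. Otherwise, DPSH's negatively charged phosphate keeps citrate gold too far away to bond with sulfur. Add 1 M HCl to the vesicles until their zeta potential changes sign, possibly around pH 2. Never acidify the colloid alone, as it will clump. As a starting ratio, deliver two 50 µL portions, three minutes apart, into 220 µL of stirring gold. After two hours of stirring, dialyze against cold Tris overnight and check the pH. The gold should stay attached, raising the Z-average roughly 15–45 nm without additional peaks.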